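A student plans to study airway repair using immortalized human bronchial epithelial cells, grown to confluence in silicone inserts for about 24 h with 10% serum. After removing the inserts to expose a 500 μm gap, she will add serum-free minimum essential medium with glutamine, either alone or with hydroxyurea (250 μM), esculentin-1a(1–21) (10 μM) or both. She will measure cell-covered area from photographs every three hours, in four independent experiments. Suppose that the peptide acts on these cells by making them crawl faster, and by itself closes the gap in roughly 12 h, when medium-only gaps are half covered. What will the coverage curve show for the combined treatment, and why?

Let's turn the gap into speeds. Two edges closing 500 μm in 12 h each advance at about 21 μm per hour, against about 10 in medium alone. We are told that the peptide works by speeding up crawling. Hydroxyurea inhibits ribonucleotide reductase and slows DNA synthesis, which crawling does not require.

We might worry that 250 μM is too little to stop division, since full arrest often takes millimolar concentrations. How much could that matter here? The cells start confluent, lose their serum and have only 12 h, against a cell cycle of roughly a day or more. Only a minority will divide, and division adds little area until the daughters spread. Cells already past S phase would divide with or without the drug. Whether the block is partial or complete, we therefore expect nearly the same curve. The dose would matter if she used the result alone to exclude proliferation, a claim for which she should check EdU incorporation, but it does not alter this prediction.

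What else differs between the combined and peptide-only wells? Hydroxyurea could stress or enlarge the cells, and that need not cancel exactly between slow and fast sheets. But it would have to halve the speed to erase the peptide's advantage, and such changes generally require higher doses or longer exposure. The hydroxyurea-only wells would reveal any substantial general effect on movement.

The combined curve should therefore lie on or very close to the peptide-only curve. Assuming fairly steady advance, we would see roughly half coverage at 6 h and closure at about 12 h, followed by a plateau, while medium and hydroxyurea alone are both about half covered at 12 h. The gap is filled by existing cells crawling faster, and hydroxyurea leaves that process essentially intact.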